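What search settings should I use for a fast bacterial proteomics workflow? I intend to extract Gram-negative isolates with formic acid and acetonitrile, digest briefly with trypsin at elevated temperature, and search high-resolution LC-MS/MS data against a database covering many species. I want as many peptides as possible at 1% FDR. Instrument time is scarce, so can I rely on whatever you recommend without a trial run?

Allow five missed cleavages to begin with. These digests leave many peptides with three to five uncut sites, and the usual limit of two costs you over half of what you could identify. Five typically yields two to three times as many peptides. Even three leaves about a third behind.

You can rely on that gain for E. coli, P. aeruginosa and S. enterica extracts microwaved with trypsin for 15 minutes at 56°C in diluted guanidine, with or without cleavable surfactant, using Orbitrap data and a large multispecies MiCId search. With any software, you can also rely on the fact that sequences over the limit go unscored, so a clean report at two cannot vouch for your digest.

The gain with other organisms, protocols or search setups needs checking, as does the best limit in any setup. Your first real files will do, with no extra injections.

1. Make room for large peptides in the mass, length and charge settings. An upper mass of 6,000 Da works.
2. Plot neutral masses for every fragmented precursor, identified or not. A much greater share above 3,000 Da than in an existing conventional digest suggests incomplete cutting but does not prove it. A mean charge near 3+ does not exclude it.
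3. Search representative files at two, three, four and five, changing nothing else and holding 1% FDR. Continue upward if peptide counts are still growing.
4. If the gain is large, cleavage is incomplete, so review the digest. Try a longer one first, such as 60 minutes at 50°C. This part does need a trial beside your current protocol, because its benefit is unproven.

Do not assume that protein counts or organism identification will improve to match. Start at five now, keep the higher limit if your files show a substantial gain, and return to two if counts are flat or lower.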